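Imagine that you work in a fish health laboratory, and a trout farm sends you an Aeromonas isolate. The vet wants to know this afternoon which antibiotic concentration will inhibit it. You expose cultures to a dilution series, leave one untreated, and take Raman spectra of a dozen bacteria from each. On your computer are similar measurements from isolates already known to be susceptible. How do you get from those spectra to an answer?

Remember that affected cells need not agree. Near the inhibitory dose, the same bands may rise in some, fall in others and hold steady elsewhere. Average them and the response fades. Draw one straight boundary and you miss a tail.

So subtract the matched untreated mean from each cell. Train a radial-kernel support vector machine on your references to distinguish untreated from inhibited, classify every new cell, and find the dose where the majority flips. The evidence comes from a little E. coli work, so check your Aeromonas answers against growth tests.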